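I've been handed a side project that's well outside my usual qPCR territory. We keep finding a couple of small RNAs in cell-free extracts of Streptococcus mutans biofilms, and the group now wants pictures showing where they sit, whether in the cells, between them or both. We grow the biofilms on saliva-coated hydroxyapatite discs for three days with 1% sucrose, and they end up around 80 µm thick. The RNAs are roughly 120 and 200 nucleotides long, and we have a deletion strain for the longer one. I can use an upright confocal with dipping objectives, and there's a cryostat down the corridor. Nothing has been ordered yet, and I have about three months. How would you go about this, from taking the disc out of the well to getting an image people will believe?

I'd use HCR RNA-FISH on intact discs, starting with the longer RNA because you have its deletion. Both targets are too short for conventional single-molecule FISH.

1. Order split-initiator probes, far-red hairpins, buffers and RNase-free DNase I now. Expect only two pairs for the shorter RNA and three or four for the longer. Add a 16S control on a separate amplifier.
2. Dip each disc gently in RNase-free PBS and fix in 4% formaldehyde for two to four hours at 4°C. Keep it wet and face up. Try EDC post-fixation on some, since extracellular RNA can wash away.
3. Permeabilise with 10 mg/mL lysozyme at 37°C, comparing 0, 10 and 30 minutes. Choose the shortest giving even 16S staining. Keep undigested discs in every run, because opening cells can leak RNA into the matrix.
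4. Hybridise overnight at 37°C with about 16 nM probe, wash, and amplify overnight at room temperature with 60 nM of each hairpin, snap-cooled separately.
5. Counterstain with DAPI. To show the glucan matrix, include 1 µM fixable fluorescent dextran during growth.
6. Glue the disc into a dish and collect sequential stacks at 0.5 µm steps with your highest-NA dipping objective. Take five fields per disc from three independent cultures, using identical settings.

The controls that will convince people are the deletion strain, hairpins alone, RNase treatment and a sterile saliva-coated disc, since hydroxyapatite binds nucleic acids. Sense probes should also be blank, as a check for binding to extracellular DNA. Loss of signal after RNase treatment of live biofilms supports an extracellular location, though vesicles or bound DNA can protect RNA.

If nothing shows between cells, try mild DNase I before fixing (0, 0.02, 0.05 and 0.1 mg/mL, 30 minutes, 37°C), treating controls identically. Extracellular DNA can hide matrix RNA from probes in P. aeruginosa, though S. mutans may differ. Use the lowest dose that works, since heavy digestion can release the RNA too.

If 16S fades with depth or cell boundaries blur, lift the fixed film off and cut 10 µm cryosections. If the shorter RNA is too faint, try a double-DIG LNA probe with tyramide.

Allow three weeks for delivery, four for optimisation and the remainder for replicates.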